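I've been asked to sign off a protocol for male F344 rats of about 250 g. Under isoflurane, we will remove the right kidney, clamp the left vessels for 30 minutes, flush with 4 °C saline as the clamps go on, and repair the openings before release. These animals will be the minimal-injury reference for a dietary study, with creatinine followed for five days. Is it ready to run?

The step that we're counting on for protection makes two changes at once. It lowers the temperature, and it replaces the fluid around the cells. Tissue without circulation has to sit in whatever was left inside it, so an unsuitable replacement can cost more than cooling saves.

Here we'd exchange buffered blood for unbuffered sodium chloride just as the sodium pumps fail, which probably encourages swelling and cytoskeletal damage. My reference could be substantially injured, and I'd be judging the diet against a false baseline.

So it isn't ready. Thirty minutes warm and full of blood is a mild insult, with creatinine falling by day 3. A cold saline flush can raise the peak and leave dysfunction and necrosis through day 5. Moving to 15 °C does about equal harm, whereas histidine-tryptophan-ketoglutarate (HTK) preservation solution does less, especially at 4 °C.

I'll propose HTK at 4 °C if we must flush, without assuming that it beats no flush. Because laboratories disagree about the saline effect, I'll first pilot both fluids alongside shams, clamping alone, and clamping with vessel repair but no flush. Every ischemic group gets 30 minutes, with creatinine and urea at baseline and on days 1, 3 and 5.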